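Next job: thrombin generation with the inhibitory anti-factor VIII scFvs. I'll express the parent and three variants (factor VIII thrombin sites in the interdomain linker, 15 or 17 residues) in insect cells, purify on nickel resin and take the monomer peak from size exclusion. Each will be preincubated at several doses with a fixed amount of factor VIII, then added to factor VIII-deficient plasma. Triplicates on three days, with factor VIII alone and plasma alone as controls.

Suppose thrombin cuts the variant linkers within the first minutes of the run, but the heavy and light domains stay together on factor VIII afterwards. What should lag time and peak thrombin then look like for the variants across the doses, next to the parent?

Thrombin generation responds to how much functional factor VIII is available, so linker cleavage matters only if it relieves inhibition. If both domains remain together on factor VIII, the binding site stays assembled and the same surface stays blocked. Early cutting then provides no additional cofactor.

One concern is that the new linker sequences could change affinity even before cleavage. Linkers of 15 or 17 residues are long enough for normal domain pairing, the antigen-binding loops are unchanged, and taking the monomer peak removes most differences due to multimers. A severalfold affinity change could shift the dose curve where binding is incomplete, but there is no particular reason to expect one, and it would matter little at saturating doses.

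The inserted sites could also compete with natural substrates for thrombin. At likely nanomolar fragment concentrations, however, they are minor competitors beside micromolar fibrinogen and the much more concentrated fluorogenic substrate, and each site is cut only once.

The variants should therefore look essentially like the parent. As dose rises, peak thrombin should fall from the factor VIII-only value towards the deficient-plasma value, levelling off above it if the antibody is only a partial inhibitor. Lag time should lengthen to a similar extent for all four fragments. That change may be small with a tissue factor trigger, where peak and time to peak are more sensitive to factor VIII, and clearer with a contact or factor XIa trigger. No variant should show a distinctive recovery of the peak or a late burst caused by release. Overlapping curves would be fully compatible with successful cleavage, which would need to be demonstrated separately, for example by immunoblotting timed samples.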